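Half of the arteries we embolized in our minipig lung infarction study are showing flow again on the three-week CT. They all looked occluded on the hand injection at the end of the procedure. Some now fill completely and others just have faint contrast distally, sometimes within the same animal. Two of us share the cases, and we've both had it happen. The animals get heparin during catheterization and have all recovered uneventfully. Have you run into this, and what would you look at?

My best bet is incomplete occlusion that looked complete because of spasm or fresh thrombus, which pigs lyse readily. If you're using clot or gelatin sponge, reopening by three weeks is expected, so switch to plugs oversized by 30 to 50%, or glue. With coils, suspect loose packing or migration, and compare sizing and position in failed and successful vessels.

The faint distal contrast may instead be bronchial collateral filling beyond an intact block. Contrast during the pulmonary arterial phase means a leak, whereas arrival only after the aorta enhances suggests collaterals. Selective pulmonary angiography will settle doubtful cases, so don't count those as failures yet.

Next time, wait 10 to 15 minutes, repeat the angiogram at a fixed injection rate, and top up anything that leaks.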